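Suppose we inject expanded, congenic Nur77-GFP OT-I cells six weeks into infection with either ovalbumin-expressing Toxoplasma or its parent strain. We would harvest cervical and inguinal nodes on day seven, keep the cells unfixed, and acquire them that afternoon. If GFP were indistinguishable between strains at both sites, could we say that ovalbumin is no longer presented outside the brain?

**Best answer:** Many people would ask about fixation weakening GFP, but your cells are unfixed.

I would question letting one late snapshot stand for a whole week of activity. A snapshot that has never been shown to distinguish known positives from negatives can turn a real response into an apparent absence.

Your snapshot is Nur77-GFP, and in this particular setting it can miss antigen-dependent stimulation, for reasons that remain unexplained. You might announce that presentation has ended while your donors are responding to it.

Base the conclusion on division, which can differ four- to sixfold despite matching GFP. Label with CellTrace Violet immediately before transfer. For each node type, calculate the percentage of congenic donors that have lost all dye, then subtract the parental group's mean from the ovalbumin group's. A reproducible excess shows antigen-dependent stimulation, although not where it occurred. Use that subtraction for the inguinal nodes too, since they can equal the draining nodes even with little parasite DNA outside the brain.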